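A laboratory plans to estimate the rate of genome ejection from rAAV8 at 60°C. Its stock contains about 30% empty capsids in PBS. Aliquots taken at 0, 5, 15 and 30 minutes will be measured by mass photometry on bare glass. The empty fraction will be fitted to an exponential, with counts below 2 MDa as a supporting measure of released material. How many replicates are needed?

Each readout can move for reasons other than the reaction being timed. A ratio changes when either population disappears, and a background produced by the sample changes when the sample does. Replication merely makes such biased estimates more precise.

Here, full capsids may aggregate or disintegrate faster than the original empties, raising the empty fraction and exaggerating ejection. The supporting measure errs in the opposite direction. Unheated capsids give broad low-mass counts, probably through short-lived contacts with glass, and these fade as heating at around 60°C or above makes capsids adhere. Real release could be hidden by that decline. Neither a buffer blank nor time zero supplies a valid correction.

The replicate number should therefore come from a pilot with interpretable readouts. Start with verified empty-free material, or follow full and empty capsids separately against spiked pBR322 plasmid on APTES-coated glass, rechecking the background on that coating. Because noise reaches the empty window, measure an independently verified full-only control, and accept only empty fractions above its mean plus three standard deviations.

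Leave the broad counts out of the fit, and use signed histograms to see whether they follow capsid unbinding. Measure each time point with and without nuclease, which removes free genomes and reveals capsids whose ejected DNA remains tethered. If new empties are demonstrated, calculate the replicate number from their variation between independently heated tubes.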